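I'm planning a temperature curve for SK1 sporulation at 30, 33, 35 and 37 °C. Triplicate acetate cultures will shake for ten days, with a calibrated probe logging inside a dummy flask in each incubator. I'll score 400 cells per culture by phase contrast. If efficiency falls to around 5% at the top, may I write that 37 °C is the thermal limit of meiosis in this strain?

A referee's first thought would be an incubator running hot, which your probes take care of.

My concern is that every point shares one procedure, while your claim mentions none. Where a process gives out can depend on how the cells are maintained, and replicates merely repeat that dependence. Your curve would locate the limit of shaken cultures, and calling it the limit of meiosis would underestimate SK1.

On acetate agar, about nine in ten SK1 cells sporulate at 37 °C, including incomplete asci, and complete tetrads show no clear loss of viability. We don't know why the two procedures differ so much.

Run the whole curve on plates before naming a limit. Grow three colonies overnight in 5 mL YPD each, resuspend in 450 µL water, and spread 150 µL per sporulation plate, scaling up to cover every temperature. Add a point above 37 °C, score at ten days, and state a separate limit for each method.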